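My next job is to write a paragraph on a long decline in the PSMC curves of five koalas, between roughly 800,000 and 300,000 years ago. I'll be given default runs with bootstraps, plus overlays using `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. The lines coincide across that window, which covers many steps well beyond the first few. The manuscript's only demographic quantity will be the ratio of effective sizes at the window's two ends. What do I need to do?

The default runs will do for this. I would worry about the interval pattern if I were interpreting the youngest end of these curves. There, a koala genome can lose a one-interval spike when the first interval is divided, or acquire one that it previously lacked, and a peak that behaves that way should go uninterpreted.

My window is much older, and the supplied overlays already coincide throughout it. The recent intervals contribute nothing to the ratio. Choosing a different pattern for each koala would leave my answer where it is, so I have no reason to launch more runs.

I'll scale the default output with the project's mutation rate and generation time, read off each animal's effective size at 800,000 and 300,000 years, and divide the younger value by the older. Repeating that calculation on the supplied bootstrap replicates will give me an uncertainty interval for each ratio. Then I'll write up the decline with those five estimates, listing the scaling values and `"4+25*2+4+6"` in the methods.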